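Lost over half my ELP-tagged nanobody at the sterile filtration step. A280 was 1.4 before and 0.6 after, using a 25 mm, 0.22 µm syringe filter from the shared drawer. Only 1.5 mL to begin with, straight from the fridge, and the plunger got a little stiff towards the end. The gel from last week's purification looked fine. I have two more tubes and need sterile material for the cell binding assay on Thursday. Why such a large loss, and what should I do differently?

Most likely the nanobody stuck to the membrane, since 25 mm is a lot of surface for 1.5 mL, and the drawer filter may be nylon or mixed cellulose ester. The stiff plunger also suggests aggregates, either from storage or from the ELP transitioning as it warmed. An SDS gel wouldn't reveal those, and hold-up volume wouldn't lower A280.

Spin one tube at 15,000 g for 10 minutes at 4 °C and recheck A280. A drop means aggregates, which may redissolve on ice with less salt. Filter the supernatant through a chilled, buffer-rinsed, 4 or 13 mm low-binding PVDF or PES filter, using a cold syringe, and chase with a little buffer.

Check recovery before touching the last tube. If it's still poor, dilute into cold assay medium containing BSA before filtering, and quantify by blot.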